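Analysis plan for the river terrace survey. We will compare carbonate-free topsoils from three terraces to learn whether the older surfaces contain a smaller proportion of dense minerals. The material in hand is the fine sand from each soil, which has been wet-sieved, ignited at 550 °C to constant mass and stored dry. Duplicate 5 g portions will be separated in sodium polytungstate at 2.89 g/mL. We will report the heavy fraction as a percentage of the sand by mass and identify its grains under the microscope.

We will wash the fractions thoroughly, as usual.

Washing needs caution when a heavy fraction is destined for a carbon and nitrogen budget. The liquid saturates the soil with sodium, and rinsing then mobilises organic matter, probably by dispersing particles and raising pH. Three washes can carry off around a tenth of the soil's carbon, so such fractions are dried unwashed and weighed with their salt.

Our sand has been ignited, so it has no organic matter left to lose, and sieving has removed the clay that might disperse. Any salt left behind would inflate the masses we want and obscure the grains. The procedure is therefore as follows.

1. Dry each portion, cool it in a desiccator and record its exact mass.
2. Check the liquid's density by weighing a known volume, and adjust it to 2.89 g/mL.
3. Stir the sand into the liquid and centrifuge until the floating and sinking grains have clearly parted.
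4. Remove the floating grains, then repeat the separation to release any that were trapped in the pellet.
5. Collect the light and heavy fractions on separate tared filters, saving the liquid for reuse.
6. Rinse both fractions and their filters with deionised water until the filtrate's conductivity is close to that of the fresh water. Carry an empty filter through the same treatment to check for retained salt.
7. Dry to constant mass, cool and weigh.
8. Calculate heavy minerals (%) = 100 × washed heavy fraction mass / starting ignited sand mass.
9. Add the two fraction masses and compare the sum with the starting mass. An excess suggests remaining salt and calls for more rinsing, while a shortfall suggests lost grains.
10. Mount a representative split for identification. Average the duplicates for each soil, then compare terraces using the individual soils as replicates.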